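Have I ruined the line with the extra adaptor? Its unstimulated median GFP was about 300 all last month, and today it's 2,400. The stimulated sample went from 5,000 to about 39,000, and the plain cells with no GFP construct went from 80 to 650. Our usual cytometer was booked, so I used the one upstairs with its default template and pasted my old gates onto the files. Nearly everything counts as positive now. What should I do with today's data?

Your line looks fine. All three samples rose about eightfold, including the cells with no GFP, which points to a different detector gain or scale upstairs. Induction was about 17-fold before and is 16-fold today, and the unstimulated line is still about 3.7 times as bright as the plain cells. If the adaptor were causing new background signalling, that second ratio would have risen. Everything looks positive because your old gates belong to the other instrument.

Keep the data and regate from scratch, including the scatter and singlet gates. Set the GFP threshold using today's controls and your usual rule, for example the 99th percentile of the unstimulated line, and apply it to all comparable samples. Report fold induction over today's unstimulated median, with percent positive if you need it, and note the instrument change. Don't pool the raw intensities with last month's or simply divide by eight, since that conversion is only approximate.

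Do check the brightest samples for events piled up at the top of the scale. Medians survive as long as fewer than half the cells are clipped, but means and measures of spread will be distorted. If you need those, rerun the samples at lower gain or repeat the stimulation.

Next time, run plain, unstimulated and stimulated cells on your usual cytometer, where I'd expect the old numbers to return. If you'll be using the one upstairs again, save your own template with the plain cells clear of the noise and the brightest cells on scale. Running the same lot of multi-peak fluorescent beads on both machines will help you match settings and spot drift.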